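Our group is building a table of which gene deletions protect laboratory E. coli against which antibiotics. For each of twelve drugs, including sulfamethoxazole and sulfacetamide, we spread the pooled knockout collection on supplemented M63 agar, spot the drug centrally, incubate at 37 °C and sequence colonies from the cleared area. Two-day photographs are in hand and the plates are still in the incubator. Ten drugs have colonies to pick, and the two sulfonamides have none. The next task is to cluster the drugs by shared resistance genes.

1. Enter both sulfonamides as "pending", never as zeros. Their resistant mutants can stay partly inhibited for days after the lawn matures. Clustering now would turn that delay into an apparent absence of shared genes.
2. Keep those plates humidified and score them on day seven. This matters most, because extra replicates read at two days would all miss the same colonies. A week is a working endpoint with no established minimum, so photograph daily.
3. Pick the other drugs' plates now, since 48 hours generally suffices for other classes under these conditions.
4. Compare each drug with parent-only plates of equal age, setting them up if necessary. Spontaneous mutants and fading inhibition also produce colonies.
5. Sequence up to about 48 colonies per plate, and require two separate colonies per gene to exclude most chance hits.
6. Mix each candidate 1:500 with its parent and repeat the assay for the same duration. Recovering it in at least three of four zone colonies confirms it.
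7. Cluster only the completed table. Label zones still empty after a week "none detected", because weak effects can be missed.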